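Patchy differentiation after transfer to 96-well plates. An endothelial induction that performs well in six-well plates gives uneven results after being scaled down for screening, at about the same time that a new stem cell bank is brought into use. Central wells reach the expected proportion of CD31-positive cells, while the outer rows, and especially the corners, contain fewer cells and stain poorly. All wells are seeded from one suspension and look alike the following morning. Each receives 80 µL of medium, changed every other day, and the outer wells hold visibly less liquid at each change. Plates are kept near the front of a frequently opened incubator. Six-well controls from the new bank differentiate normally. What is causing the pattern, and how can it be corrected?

This is almost certainly an edge effect caused by evaporation. The outer wells visibly lose liquid, which concentrates salts and supplements and stresses the cells, and corners are the most exposed. Temperature swings near the door probably add to it. Normal central wells and six-well controls argue against the new bank, while the even appearance after plating argues against a seeding problem.

I would make these changes together:

1. Raise the volume to 150 to 200 µL per well, assuming standard full-area plates, so that any loss matters less. Keep the cell number and factor concentrations unchanged.
2. Fill the 36 perimeter wells with 200 µL of sterile PBS or water and use the inner 60 for cells. Top up the perimeter at each feed.
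3. Move the plates to the back of the incubator, or to a quieter one, and keep the water pan full. Avoid stacking them.
4. Use prewarmed medium and handle one plate at a time, since the edges cool first. If you must stay at 80 µL, change the medium daily.

To confirm the cause, seed two plates from one suspension and run one under the old conditions and one under the new. Compare nuclear counts and CD31-positive percentages by position. Include a few central wells at 80 µL on the new plate, because deeper medium can alter oxygen supply and dilute secreted factors. For a faster check, weigh medium-only plates before and after 48 hours in each location. Each milligram lost is about a microlitre, although the total will understate the loss at the edges.

If the screen needs all 96 wells, use plates with a fillable moat or low-evaporation lids, ideally inside a vented, humidified box. Should a gradient remain once volumes are stable, temperature is the next suspect, and a dedicated incubator is the best remedy.

Before screening, run one uniformly treated plate to check consistency, then distribute controls and randomise compound positions so that residual edge effects cannot masquerade as hits.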